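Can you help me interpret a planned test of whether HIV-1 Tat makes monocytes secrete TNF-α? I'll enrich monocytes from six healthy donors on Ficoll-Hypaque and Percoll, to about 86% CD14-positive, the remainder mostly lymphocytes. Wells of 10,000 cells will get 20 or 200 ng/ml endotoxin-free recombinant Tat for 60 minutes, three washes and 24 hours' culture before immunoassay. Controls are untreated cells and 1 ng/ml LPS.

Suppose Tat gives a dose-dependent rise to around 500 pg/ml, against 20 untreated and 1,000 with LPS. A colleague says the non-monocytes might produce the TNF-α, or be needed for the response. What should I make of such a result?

The colleague's first suggestion can be sized from the cell numbers. Each well holds about 8,600 monocytes and 1,400 other cells. Assuming 200 µl of medium, 500 pg/ml is about 100 pg of TNF-α, or roughly 12 fg per monocyte, an ordinary output for stimulated cells. For the other cells to supply it all, each would have to average about 70 fg, around three times the per-monocyte output implied by the LPS control. Resting lymphocytes are very unlikely to do that after an hour with a soluble protein. Tat-specific T cells should be vanishingly rare in healthy donors, and the few dendritic or natural killer cells present could plausibly add only a small share.

The second suggestion, that other cells are needed as helpers, is harder to exclude by arithmetic, because a little interferon-γ can amplify monocyte responses. However, monocytes have their own innate sensing and TNF-α production machinery, and there is no evident stimulus here for strong help from so few lymphocytes. Modest amplification is possible, but an absolute requirement is unlikely. Endotoxin would ordinarily be the stronger rival explanation, but the Tat is specified as free of it.

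The result should therefore be read as Tat inducing TNF-α secretion from monocytes, with a dose-dependent rise to about 25 times background and half the LPS response. The 86% purity is adequate for that conclusion, with the cells described as monocyte-enriched. Only the stronger claim that no other cell type participates would call for more work, such as repeating the pulse with highly purified monocytes. Intracellular TNF-α staining alongside CD14 would identify the producers directly if the colleague wants confirmation, but the experiment can proceed as planned.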